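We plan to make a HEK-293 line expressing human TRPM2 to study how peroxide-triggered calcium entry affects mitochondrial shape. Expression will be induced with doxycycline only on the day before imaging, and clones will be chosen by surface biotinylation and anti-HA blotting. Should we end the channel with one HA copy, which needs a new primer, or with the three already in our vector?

Many would fear that prolonged channel expression selects against good clones, but your brief induction addresses that. My concern is that you will select a tagged protein for its presence and then depend on its activity. Whatever is appended can alter working contacts without any outward sign. Brain clock tissue with luciferase joined to the protein PER2 cycles much as usual, yet reacts less to PER2's partner, possibly because the fusion changes their binding.

Your addition borders NUDT9H, a domain essential for gating the human channel, and three copies probably disrupt it. That version arrives at the surface, but its peroxide response is all but gone and its ADP-ribose currents are severely reduced. Your clones would pass selection, and you might decide that TRPM2 has no influence on mitochondria.

Order the primer, encoding one HA copy with a stop codon directly behind it. This largely preserves function, although complete equivalence hasn't been established. Before selecting clones, compare it with untagged and mock transfections using Fura-2 and 10 mM H2O2. Confirm that you can detect it after biotinylation, and answer a weak band by loading more protein rather than adding repeats.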